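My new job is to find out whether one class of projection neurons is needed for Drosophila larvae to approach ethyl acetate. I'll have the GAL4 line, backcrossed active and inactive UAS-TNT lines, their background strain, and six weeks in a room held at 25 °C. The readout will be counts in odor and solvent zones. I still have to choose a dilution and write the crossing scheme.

Swapping inactive for active TNT looks like changing one thing, but it means changing a parent. Whatever else comes with that parent travels into the test group, and a simple comparison can't separate it from the intended manipulation. If my active line smells poorly to begin with, I'll blame the projection neurons for a loss they didn't cause. Watching the larvae crawl normally wouldn't rule that out.

With propionic acid, active UAS-TNT appears capable of reducing attraction with no driver present, even when backcrossed and given a dose that draws wild type maximally. Perhaps it leaks, or perhaps the insertion matters. I don't know whether ethyl acetate is affected, so I can't rely on inactive TNT alone or borrow a dose.

I'll set up four crosses, putting each TNT line with the driver and with the background strain. The three controls go through a dilution series first. I'll write down the weakest concentration at which all three are robustly and comparably attracted, and use it for the full set, about 20 plates of 50 larvae per genotype. To call the neurons necessary at that dose, I need the silenced larvae to fall below driverless active TNT as well as driver with inactive TNT.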